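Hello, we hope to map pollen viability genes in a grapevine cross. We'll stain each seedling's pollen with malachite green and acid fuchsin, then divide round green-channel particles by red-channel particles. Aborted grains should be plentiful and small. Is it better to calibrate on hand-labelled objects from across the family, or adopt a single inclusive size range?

Calibrate, because your phenotype rests on shape, and different things can share a shape. Histologists can mistake round spaces in bone grafts for fat when they are probably leftover gel.

In some grapevine genotypes, viable grains carry small stained blobs, probably extruded cytoplasm. An inclusive range counts these in green without adding to red, reproducibly inflating viability. If the tendency segregates in your cross, you could map blob formation and call it fertility.

Use your labelled objects to choose a minimum area for each channel. Red must stay below the smallest aborted grains. Green belongs just below the viable grains of the smallest-grained seedling. Recount with low and raised green minima, and inspect what disappears, especially in seedlings that drop most. It should be blobs, never whole grains.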